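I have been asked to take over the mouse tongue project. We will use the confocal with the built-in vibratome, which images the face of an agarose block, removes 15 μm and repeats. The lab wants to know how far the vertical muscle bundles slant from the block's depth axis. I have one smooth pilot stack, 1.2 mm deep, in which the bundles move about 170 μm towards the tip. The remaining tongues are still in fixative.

The pilot suggests 8°, but I would see the same thing if upright bundles were displaced about 2 μm at each cut. Confocal optics offer no protection, since a blade still pushes the block between images. Smoothness only tells me that each step is small, and aligning on muscle could straighten out real slant.

I need objects of known shape in the block before it sets. I will mix in 90 μm fluorescent agarose spheres, enough for a few hundred per face. Each spans about six cuts, and its cross-sections should be concentric.

After fitting their centres, I will pair them across consecutive faces. Each pair gives a residual, the observed centre shift minus the difference between the two plane offsets. I will anchor one plane and solve all offsets by least squares in x and y, dividing each squared residual by the summed centre variances. Bundle angles come after subtracting those offsets.

I cannot assume another instrument's drift or its cause. I will plot ours against depth, compare it with blade direction, and confirm that reserved beads show no lean.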